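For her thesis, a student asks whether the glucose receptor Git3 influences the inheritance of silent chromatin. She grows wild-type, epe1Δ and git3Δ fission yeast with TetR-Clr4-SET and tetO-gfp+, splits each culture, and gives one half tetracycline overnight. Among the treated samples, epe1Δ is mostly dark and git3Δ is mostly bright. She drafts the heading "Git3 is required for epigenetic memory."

Which samples should she examine first?

She should overlay the untreated halves with an unsilenced control. Despite lowering Epe1 and increasing boundary spreading, git3Δ and low glucose weaken initial silencing here. Evidence is limited, so her own cultures must show how much.

If git3Δ starts brighter, can dividing by its initial off fraction rescue the comparison?

No. Division adjusts cell numbers but leaves the starting chromatin different.

What should she then conclude?

She should report that git3Δ impairs initial silencing and that inheritance remains unresolved, because poorly silenced cells can look as though they forgot.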